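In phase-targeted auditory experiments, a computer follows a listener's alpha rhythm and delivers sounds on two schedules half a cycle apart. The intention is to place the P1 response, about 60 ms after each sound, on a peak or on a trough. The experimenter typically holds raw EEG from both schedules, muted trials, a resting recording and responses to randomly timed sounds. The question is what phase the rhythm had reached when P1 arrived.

The usual approach is zero-phase filtering followed by a Hilbert transform. Its flaw is that each estimate blends roughly 200 ms of past and future, so the phase at P1 includes evoked activity that has yet to happen.

Suppose the rhythm and response simply add. The filtered conditions are then R(t) + E(t) and −R(t) + E(t), where R is the rotating alpha vector and E is the smeared response. Take E parallel to R. The first sum grows without turning. The second has length ||R| − |E||, so it shrinks at an unchanged phase and then reverses when E outgrows R. Onset phases can thus be correct while most of the separation vanishes by P1, with no targeting error at all.

The remedy is to keep later samples out of the estimate, which leads to this procedure.

1. Find frequency f in the eyes-closed spectrum after removing the 1/f trend. Find P1 latency L, in seconds, from random-phase sounds with eyes open.
2. The rhythm advances 360° × f × L before P1. Subtract this from the desired phase, modulo 360°, to obtain the onset target, counting peaks as 0°.
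3. Most importantly, stop one raw window at onset and another at L. Fourier transform each, set negative frequencies to zero and double the positive ones. Multiply by the complex response of a causal filter passing 0.75f to 1.25f, transform back, and take the final sample's angle. This is the endpoint-corrected Hilbert transform.
4. Average exp(i × (measured − target)) at onset, using radians. A bias angle near 10° and a length near 0.9 are attainable, though reusing the trigger's algorithm overstates accuracy.
5. Report the causal P1 means, which should remain almost opposite.

Addition was an assumption, and true resetting may also occur. Look for the predicted dip and swing by following both estimates through time. Then add the mean random-phase response to muted trials and apply both pipelines. Convergence there needs no reset. Expect less of it when responses are weak relative to alpha. The lagging causal estimate mainly reflects prestimulus activity, so it cannot prove that the rhythm continued undisturbed.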